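A reagent that cannot reach its target gives the same answer as a missing target. I met this twice in today's reading.

Hepatitis E virus lacking its usual wrapping protein can still leave some cells coated in membrane. Antibodies cannot touch the shell underneath, so positive sera test negative until detergent strips the coat.

In fixed rat brain, the vessels most thickly covered by astrocytes often barely stain for collagen IV, possibly because antibody is kept out. Both negatives invite a conclusion before access has been established.

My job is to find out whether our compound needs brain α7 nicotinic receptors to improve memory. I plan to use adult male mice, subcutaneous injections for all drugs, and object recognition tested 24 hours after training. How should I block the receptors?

My blocker must also get through a covering. It corresponds to the antibody, and the blood–brain barrier to the viral coat. If little crosses, memory will still improve and I'll wrongly dismiss α7. I can't strip this coat, so I must choose a drug that passes it.

The customary methyllycaconitine (MLA) may occupy only about 16% of brain α7 receptors at 10 mg/kg, making failure to block inconclusive. Other labs' results are mixed, so I'll measure occupancy by radioligand binding in about four separate mice per dose, matching route and timing. I'll start with NS-6740, which reaches about 98% at 10 mg/kg, given ten minutes before a low effective dose of our compound. Alone, it must leave memory and exploration unchanged.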